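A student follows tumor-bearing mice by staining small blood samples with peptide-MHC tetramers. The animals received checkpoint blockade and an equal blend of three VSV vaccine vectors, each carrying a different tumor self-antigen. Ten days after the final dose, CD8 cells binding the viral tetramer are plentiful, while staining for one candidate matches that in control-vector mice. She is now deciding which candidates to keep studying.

**What would dropping that candidate now get wrong?**

It would treat an early blank as final. Self-antigen responses can expand while antiviral cells contract, and a shared dose can delay detection.

**What should she do?**

She should bleed again around day 30 and compare tetramer-positive CD8 frequencies with same-day controls matched for dose and blockade. Remaining negatives need retesting alone at full dose.

**Is day 30 necessarily the peak?**

No. Evidence is sparse, and blood may behave differently, so a borderline, rising frequency warrants another bleed.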